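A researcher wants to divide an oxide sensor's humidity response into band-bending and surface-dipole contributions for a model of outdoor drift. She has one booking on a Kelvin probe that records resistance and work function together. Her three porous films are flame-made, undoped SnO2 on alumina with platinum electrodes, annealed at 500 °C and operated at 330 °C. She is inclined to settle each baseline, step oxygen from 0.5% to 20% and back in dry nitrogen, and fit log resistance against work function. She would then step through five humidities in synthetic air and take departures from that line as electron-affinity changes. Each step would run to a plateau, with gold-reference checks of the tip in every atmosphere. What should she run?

The method requires oxygen to move the Fermi level at the surface without appreciably changing the dipole. At 330 °C that is a reasonable approximation, since molecular oxygen adsorbates matter mainly at lower temperatures. The gold checks address tip changes, the return sweep exposes drift, and annealing at 500 °C makes sintering during the booking unlikely.

A more serious risk is how few electrons each grain has to give up. Flame-made SnO2 commonly has grains around ten to twenty nanometres across, and without doping the depletion length may well exceed their radius. Even 0.5% oxygen could then deplete them throughout, so that further adsorption shifts the Fermi level across nearly flat bands. Log resistance would still follow work function with a slope near 1/kT, so an excellent fit would not establish band bending. Departures from the line would still estimate affinity changes, but the remainder could be wrongly modelled as an intergrain barrier. Full depletion is plausible here, though uncertain without grain size and donor density.

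The calibration may also be too short. If resistance varies as the quarter to half power of oxygen pressure, a fortyfold step changes it only about 2.5 to 6 times, equivalent to 50 to 95 meV. Water could return enough electrons to lower resistance beyond that range and restore undepleted grain cores. Any resulting change of slope would then be misread as a dipole.

She should run the planned sequence, extending the dry oxygen steps below 0.5% towards the resistance expected in the wettest air, as far as reversible plateaus allow, and treating humid points beyond that range as extrapolations. The departures can enter the drift model as the dipole term, while the resistance-linked part should enter as a surface Fermi-level shift, without being interpreted as a barrier height.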